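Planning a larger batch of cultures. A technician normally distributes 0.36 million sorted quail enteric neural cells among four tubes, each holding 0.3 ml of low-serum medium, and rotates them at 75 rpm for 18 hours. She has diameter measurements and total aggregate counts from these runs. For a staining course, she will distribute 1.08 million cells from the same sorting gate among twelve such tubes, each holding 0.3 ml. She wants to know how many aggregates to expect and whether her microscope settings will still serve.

Adding cells can change aggregate size when it makes the suspension more crowded. Above roughly 0.5 million cells/ml, these cells tend to form smaller aggregates, and number then rises faster than input. The first task is therefore to work out the concentration. The usual batch has 0.36 million cells in 1.2 ml, and the new one has 1.08 million in 3.6 ml. Both come to 0.3 million cells/ml. Each new tube simply repeats an old one, so ordinary proportion is right: she should expect about three times as many aggregates, of the familiar size.

She begins by counting the cells once they have recovered from sorting. She makes one suspension and mixes it gently between dispensings, so that each tube receives 90,000 cells. Modest counting errors should barely affect diameter at this concentration.

Next she rotates the tubes at 75 rpm for 18 hours as before. Aggregates go on enlarging into the second day, so she should harvest on schedule even if the course begins later.

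To forecast the yield, she multiplies her recorded mean count per tube by twelve. The spread among her earlier runs tells her how much margin to allow. No correction for diameter is needed.

For sizing, she lets a tube stand for five minutes, moves the bottom 20 µl to a non-adhesive dish and swirls the aggregates to the centre. Her existing objective will serve, as will her usual number of fields per tube, provided they capture at least 50 aggregates. She keeps her established inclusion rules and records small or loose clusters separately.

Finally, she confirms the yield by tiling the entire contents of another tube, since fields taken from a swirled centre would exaggerate it. If its count falls within her usual range, she can allocate the batch to the students as planned.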